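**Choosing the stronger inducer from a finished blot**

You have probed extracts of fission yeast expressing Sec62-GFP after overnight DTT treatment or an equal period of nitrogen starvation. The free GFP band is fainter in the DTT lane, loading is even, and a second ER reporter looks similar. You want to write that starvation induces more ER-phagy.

That band forms when vacuolar proteases cut delivered reporter. DTT can hinder them, so both reporters may show little cleavage despite plentiful delivery. Treat the order as unresolved.

Repeat the treatments for equal times in *fsc1Δ* cells, which retain unfused autophagosomes, and include untreated controls. By electron microscopy, count autophagosomes holding a membrane ring in over 50 cells per condition. Compare counts per cell, and cross-check by imaging vacuolar GFP in your original strain. Either treatment may prove stronger. In budding yeast, rely on imaging delivery, because DTT sends ER into vacuoles without autophagosomes.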